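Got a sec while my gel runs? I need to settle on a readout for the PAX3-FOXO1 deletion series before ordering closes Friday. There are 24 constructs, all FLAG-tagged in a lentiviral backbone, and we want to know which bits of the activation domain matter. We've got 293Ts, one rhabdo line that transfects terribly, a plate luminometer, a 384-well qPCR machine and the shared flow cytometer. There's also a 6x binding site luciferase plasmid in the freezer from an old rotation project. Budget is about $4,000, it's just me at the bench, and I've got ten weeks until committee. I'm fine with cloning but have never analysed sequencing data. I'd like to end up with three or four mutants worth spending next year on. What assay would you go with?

I'd use 384-well qPCR of endogenous targets after lentiviral transduction. You're choosing next year's mutants, so you want activity on real chromatin, which a 6x plasmid reporter can misjudge. Virus also gets around your transfection problem, and there's no sequencing to analyse.

Make virus in the 293Ts and use the rhabdo line if it's fusion-negative. If it's fusion-positive, the endogenous protein will mask your constructs, so screen in 293Ts and save the rhabdo line for knockdown and rescue with the finalists.

Spend the first two weeks piloting full-length, empty vector and a DNA-binding mutant, or a complete activation domain deletion if you already have one. Try six to eight targets, including FGFR4, MYOD1, MYCN and FGF8, at 48 and 96 hours. Keep the best three or four, ideally induced at least fivefold, plus two reference genes.

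Then run three independent transductions in 24-well plates, with controls in every batch. With technical duplicates, that's about 1,000 reactions, or three to four plates. Allow roughly $2,500 for RNA preps, reverse transcription, SYBR mix and primers, and aim to finish by week seven. Check transduction and expression by intracellular FLAG flow, and confirm size and nuclear localisation for the hits, since deletions often change protein levels. Keep the viral dose modest, because too much fusion is toxic and can hide partial defects.

Choose mutants that express normally but reproducibly lose activity, favouring small deletions and any that affect only some targets. That leaves three weeks for confirmation and slides.

If the pilot gives no usable induction, fall back on the 6x luciferase in 96-well 293Ts with Renilla, which is faster and cheaper but says less about native targets. Verify that old plasmid and test it during the pilot. Flow would only be my main readout for hundreds of variants.

Before Friday, order the primers, RNA and qPCR reagents, a fluorescent FLAG antibody and a small dual-luciferase kit, so either route is covered.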